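An immunologist would naturally assume that an antibody keeps its selectivity when a short peptide is coupled to it. Yet one such peptide binds mouse dendritic cells in its own right, so the conjugate stains cells that lack the antibody's receptor. Even a small attachment has a chemistry of its own, and can change what its carrier associates with.

Consider a case from membrane biology.

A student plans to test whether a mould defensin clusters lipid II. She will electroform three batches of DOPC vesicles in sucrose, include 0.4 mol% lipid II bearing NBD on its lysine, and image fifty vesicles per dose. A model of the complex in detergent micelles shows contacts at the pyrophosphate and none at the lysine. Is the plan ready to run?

She too is reading a conjugate as though it were the bare carrier, with lipid II in place of the antibody and NBD in place of the peptide. The likely error, however, is reversed. The peptide creates a contact, which a competitor can expose, whereas the dye may prevent one and so must be moved. She risks reporting that an active defensin forms no clusters.

A lysine label can abolish visible clustering by ligands that engage the pentapeptide, probably through obstruction. The evidence rests on one defensin, but her model cannot exclude the problem, because micelles can misrepresent the interface.

Lacking membrane data on the stem, she should change probes first. Clicking NBD-alkyne onto omega-azido lipid II labels the tip of the tail and leaves the headgroup intact. She should then confirm the outcome without dye, by atomic force microscopy on bilayers containing 1 mol% native lipid II, alongside bilayers containing none.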